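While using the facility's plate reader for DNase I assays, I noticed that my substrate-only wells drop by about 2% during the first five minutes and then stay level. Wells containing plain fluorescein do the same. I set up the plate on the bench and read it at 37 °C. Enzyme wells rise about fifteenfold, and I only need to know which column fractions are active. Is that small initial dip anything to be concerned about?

No, that dip is almost certainly the plate warming to 37 °C. Fluorescein gets slightly dimmer as it warms, and if your buffer is Tris, the accompanying fall in pH adds to the effect. Plain fluorescein doing the same shows that it isn't a substrate problem.

A 2% dip is negligible against a fifteenfold rise, so carry on and pick your fractions by comparing them with the substrate-only wells at the same time point, any time after the first five minutes.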